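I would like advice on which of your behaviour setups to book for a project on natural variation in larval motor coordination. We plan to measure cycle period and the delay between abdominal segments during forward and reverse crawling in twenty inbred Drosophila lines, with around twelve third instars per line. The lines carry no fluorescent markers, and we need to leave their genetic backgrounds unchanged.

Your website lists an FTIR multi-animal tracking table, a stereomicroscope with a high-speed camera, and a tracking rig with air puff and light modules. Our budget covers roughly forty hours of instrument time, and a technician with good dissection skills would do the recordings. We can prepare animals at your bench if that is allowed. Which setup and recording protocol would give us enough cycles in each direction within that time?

Book the stereomicroscope with the high-speed camera. It resolves denticle bands as segment landmarks without markers, whereas the tracking rigs are better suited to whole-animal measures. Your limiting factor will be reverse crawling, since a brief touch or puff usually gives only a wave or two. Have your technician tie a single filament of dental floss around the thorax and leave it on. The constant constriction induces bouts of about three to ten backward waves. Start with a tie that indents without cutting, and adjust it in the pilot.

I would record intact larvae in an inverted dish thinly coated with 0.8% agarose. Film the ventral side at 60 to 100 frames per second with oblique lighting at 25 °C. After a minute of settling, collect ten forward cycles, then tie the larva, wait 30 seconds and film for one to two minutes. Aim for five to ten reverse cycles, in straight bouts of at least three. Report these as constriction-induced, since their speed may differ from spontaneous reversals.

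Allow four hours for piloting, 28 for recording 240 larvae at seven minutes each, and eight for repeats. That depends on preparing the next animal during recording, so confirm bench access when booking. Use age-matched feeding third instars and spread each line across days. Analyse segment delays as fractions of cycle period too, with the larva as your replicate.

Pilot three or four lines first. If larvae turn too much, use straight, moist channels cast in 2% agarose, about 1 mm wide and deep, under a coverslip. Match channel width to body size, because confinement affects timing. An agarose plug or nylon filament against the head can prompt backing up. Bright blue light on the head is a contact-free alternative, though lines may differ in sensitivity. Use one method throughout.

If none of these works, your technician could film waves in pinned, semi-intact preparations. Keep that for a few lines, since dissection takes time and alters the rhythm.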